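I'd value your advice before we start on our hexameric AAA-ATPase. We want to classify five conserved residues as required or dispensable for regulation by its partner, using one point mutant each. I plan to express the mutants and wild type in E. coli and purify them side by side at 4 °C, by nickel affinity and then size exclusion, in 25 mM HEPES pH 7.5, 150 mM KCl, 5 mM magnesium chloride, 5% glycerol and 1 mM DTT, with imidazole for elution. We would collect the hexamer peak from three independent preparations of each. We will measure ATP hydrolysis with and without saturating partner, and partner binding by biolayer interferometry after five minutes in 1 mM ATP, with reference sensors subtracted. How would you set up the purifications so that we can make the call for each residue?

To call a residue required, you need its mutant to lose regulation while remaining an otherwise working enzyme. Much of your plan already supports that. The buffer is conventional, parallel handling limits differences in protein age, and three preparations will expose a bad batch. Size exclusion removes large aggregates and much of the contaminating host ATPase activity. There is one weakness that has been found experimentally and could not be read from your plan. Variants can respond differently to being purified without nucleotide. A mutant may show neither binding nor stimulation, yet regain both when purified with ADP, while another looks normal until ADP is included. Five minutes in ATP need not erase the difference. The evidence is narrow and the cause unknown, so your enzyme may escape this, but three preparations in the same buffer would not tell you.

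I would split the cells for wild type and every mutant before lysis. Purify one half as written and the other with 1 mM ADP in every buffer, including size exclusion. You need both, because ADP can also lower wild-type yield and binding. Measure protein by Bradford, since ADP absorbs ultraviolet light, and equalise the final ADP across assays.

Compare basal rate, stimulated rate and binding with wild type purified the same way. Call a residue required when its mutant stays active but loses regulation in both conditions, and dispensable, for that substitution, when it behaves normally in both. Where they disagree, report both results and leave the residue unclassified.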